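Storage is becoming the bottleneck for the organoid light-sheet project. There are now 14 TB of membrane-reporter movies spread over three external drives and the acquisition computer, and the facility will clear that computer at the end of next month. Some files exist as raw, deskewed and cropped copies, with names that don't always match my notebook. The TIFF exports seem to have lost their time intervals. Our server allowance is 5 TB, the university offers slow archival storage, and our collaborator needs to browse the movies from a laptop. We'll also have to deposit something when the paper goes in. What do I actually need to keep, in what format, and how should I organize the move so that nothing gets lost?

Keep one untouched copy of every raw acquisition with its metadata, plus the scripts, deskew settings, crop coordinates and any manual annotations. Deskewed and cropped copies can go once you've shown you can regenerate them, except those behind figures or whose raw files are missing.

Ask for archive space this week and copy the acquisition computer first. Before deleting or renaming anything, make a spreadsheet linking each file's path, size and checksum to a dataset ID and notebook entry. Acquisition timestamps should resolve most mismatched names. Recover time intervals from the raw headers or logs while you still have the microscope software, and record voxel size and sheet angle too.

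Archive the raw data as one bundle per acquisition, transfer with Globus or rclone, verify checksums and test a restore. Keep a second copy elsewhere, buying a large drive if necessary. Aim to finish two weeks early.

Use the server for cropped, deskewed movies in losslessly compressed, multiscale OME-Zarr, which your collaborator can stream in napari or Fiji. Convert one first to check size, calibration and remote access. Small MP4 projections may cover most of their browsing.

For the paper, deposit the data behind the results in the BioImage Archive, which is free. Contact them early about the volume, and reuse your spreadsheet for the submission.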